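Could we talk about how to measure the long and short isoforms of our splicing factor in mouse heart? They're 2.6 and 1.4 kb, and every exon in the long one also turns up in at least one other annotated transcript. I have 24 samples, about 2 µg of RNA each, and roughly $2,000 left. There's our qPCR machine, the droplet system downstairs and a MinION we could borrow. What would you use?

I'd use the MinION on barcoded RT-PCR products, since full-length reads distinguish transcripts that share exons. First, though, check whether each isoform has a unique exon junction. If both do, junction-spanning assays on the droplet system will do the job more cheaply, as will qPCR with standard curves.

Droplets can also count unique exon combinations. Reverse transcribe intact RNA with SuperScript IV and one gene-specific 3′ primer, since hexamers separate the exons. Probe those exons together, keeping under 20% of droplets positive to limit chance pairings. Incomplete cDNAs mimic shorter forms and results vary between labs, so validate with full-length synthetic RNA spiked into heart RNA.

For sequencing, reverse transcribe 500 ng per sample with oligo(dT) and a processive enzyme. Amplify from the shared first and last exons with a long-range polymerase, starting at 20 to 25 cycles with three-minute extensions. Different terminal exons will need their own primers. Put all 24 on one flow cell and aim for a few thousand full-length reads each. Get a quote first, as the flow cell, barcodes and enzymes will take most of your budget.

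PCR and sequencing both favour the 1.4 kb form, so measure that bias using known molar mixtures of the two templates, such as 1:3, 1:1 and 3:1. You can run these after washing the flow cell, but use fresh barcodes to avoid carryover. Sequencing gives proportions, so add a shared-exon qPCR for overall expression.

Before buying anything, send amplicons from two hearts to a commercial nanopore service. If the other annotated transcripts are negligible in heart, ordinary qPCR may be all you need.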